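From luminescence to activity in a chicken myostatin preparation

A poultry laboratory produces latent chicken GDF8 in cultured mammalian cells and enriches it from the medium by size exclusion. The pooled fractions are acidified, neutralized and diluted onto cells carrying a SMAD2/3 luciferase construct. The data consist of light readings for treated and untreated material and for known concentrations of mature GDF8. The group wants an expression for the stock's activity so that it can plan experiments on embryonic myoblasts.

Each reading arises from everything in the well that stimulates SMAD2/3. Producer cells secrete their own proteins, some of which elute with GDF8, and acid acts on them all. Latent TGFβ is a plausible contributor, although the evidence is slight and the source unconfirmed.

1. Let L be the stock's GDF8 activity and B its unrelated activity after one hour at pH 2.5 and neutralization. Express both in mature GDF8 equivalents. With standard curve f, dilution factor D and additive activities, the response is R₁ = f((L + B)/D).

2. Ordinary interpolation therefore gives D × f⁻¹(R₁) = L + B. An untreated control cannot reveal B if both components are latent. Dilution cannot reveal it either, since both shrink together.

3. Separating them requires removing just one. Add 100 nM GASP1, which selectively blocks GDF8 and GDF11, and verify that it silences a comparable dose of standard. The response becomes R₂ = f(B/D).

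4. Since f is nonlinear, R₁ − R₂ cannot be read off the curve. Invert each non-saturating response first, which gives **L = D × [f⁻¹(R₁) − f⁻¹(R₂)]**.

5. The model predicts that empty-vector medium, matched in volume, fractions, concentration and acid treatment, will contain roughly B. Test this mock beside acid-treated buffer. A signal in the mock alone implicates the medium. B may be small, but if it dominates the sample, purify further.

6. Additivity predicts that L will be constant across dilutions and that standard spiked into activated mock will be recovered. Check both.

7. Real latent GDF8 should also respond to its own protease. Apply unacidified complex to reporters transfected with TLL2 one day before, alongside mock, GASP1 and no-TLL2 controls. Expect TLL2-dependent, GASP1-sensitive signaling, though not necessarily equal to L.

Report L as GASP1-sensitive activity. It is not a released mass, since ligand can be active while still bound to prodomain.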